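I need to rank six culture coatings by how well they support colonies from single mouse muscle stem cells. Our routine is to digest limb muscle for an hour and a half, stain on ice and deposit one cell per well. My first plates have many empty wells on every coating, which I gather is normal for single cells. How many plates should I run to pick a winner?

Protect the cells first, because some wells may be empty owing to isolation damage. Digestion activates p38 and JNK, promoting death before any coating can help, and cold staining comes too late.

Include SB202190 (10 µM) and SP600125 (2.5 µM) from mincing through sorting, with one-tenth doses at harvest and in washes. Limit digestion to two 20-minute periods at 37 °C. After the first, put liberated cells on ice with both inhibitors and give the leftover tissue fresh digestion mix.

Check colony formation against a DMSO-only preparation, then calculate plate numbers from the new colony frequency.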